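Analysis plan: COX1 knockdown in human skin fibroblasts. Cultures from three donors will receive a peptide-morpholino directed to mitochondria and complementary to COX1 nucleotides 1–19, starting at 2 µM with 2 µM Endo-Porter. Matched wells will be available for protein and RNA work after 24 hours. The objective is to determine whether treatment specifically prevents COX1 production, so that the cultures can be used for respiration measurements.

The primary endpoint will be new COX1 synthesis, measured by [35S]methionine incorporation in emetine-treated wells. COX1 mRNA will be a separate endpoint, and it need not remain stable for a culture to qualify. This reagent causes a fast, substantial loss of that transcript in one human line. Fibroblasts may respond likewise, and requiring unchanged RNA could exclude successful knockdowns.

Each donor will also contribute peptide-only wells and wells given the internal 181–199 conjugate, all with identical Endo-Porter. After DNase digestion, we will quantify COX1 outside both binding sites, relative to nuclear references and to ND1 and CYTB.

The design tests selectivity and cannot separate an effect of halted translation from one of 5′ binding. Since ribosome inhibitor results are mixed across laboratories, thiamphenicol will serve as a comparator only after testing in these fibroblasts, alone and with the blocker. Failure of the drug to reduce COX1 mRNA will not invalidate the knockdown.

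Persistent synthesis will prompt retitration. A decline in untargeted RNAs will prompt viability and mitochondrial DNA assays. Cultures with a selective block will advance to respirometry, with any COX1 mRNA loss reported and no cause assigned.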